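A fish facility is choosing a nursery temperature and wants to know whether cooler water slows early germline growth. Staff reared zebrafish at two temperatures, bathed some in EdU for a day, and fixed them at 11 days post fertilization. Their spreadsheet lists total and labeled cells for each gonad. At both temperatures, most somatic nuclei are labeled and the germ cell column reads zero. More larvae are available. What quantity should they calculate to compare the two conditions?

Begin with how a nucleus becomes labeled. It must replicate DNA during the bath, and it must incorporate enough analog to be seen. Call the replicating fraction f and the probability of detecting such a cell d. The labeled fraction is L = f × d.

Bright soma shows that somatic d is substantial. It places no constraint on germline d, which can be near zero at this age, possibly through poor incorporation. Thus germline L = 0 cannot establish f = 0.

We therefore need a mark that cells make themselves, such as phospho-histone H3 (pHH3). Its frequency depends on how many cells are cycling and how much of the cycle is detectable. Counting only metaphase and anaphase narrows that window. Amplifying the signal and accepting nucleus-wide prophase staining widens it, so that around half of normal germ cells may score near day 10.

The procedure follows from this. Fix stage-matched larvae in 4% paraformaldehyde overnight at 4°C, then keep them in −20°C methanol for at least 16 hours. Rehydrate, bleach if pigmented, digest with proteinase K and block for an hour. Add mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C. Use an HRP secondary with fluorescent tyramide for pHH3, a fluorescent secondary for Vasa, and DAPI. To keep detection constant, titrate digestion, antibody and tyramide time on wild types against a no-primary control, then leave them unchanged. Image entire gonads at spacings of at most 5 µm, counting cells once, and compute:

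I = 100 × pHH3-positive germ cells / all germ cells.

The window's duration is unknown and might include G2, so I is relative. It is neither a rate nor comparable with L.

Finally, population change reflects division minus loss. Confirm differences with counts on days 8, 10, 12 and 14, which may separate two days later than I, and stain for cleaved caspase 3. Laboratories disagree about germline EdU, but these counts provide a local test: if numbers rise while L stays zero, detection has failed.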